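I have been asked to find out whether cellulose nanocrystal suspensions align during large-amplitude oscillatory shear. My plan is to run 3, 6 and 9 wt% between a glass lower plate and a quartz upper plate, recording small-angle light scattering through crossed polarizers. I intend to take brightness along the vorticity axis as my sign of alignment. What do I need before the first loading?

I need empty-cell images around a complete turn of the lower plate, at my exact optical and camera settings. Even through crossed polarizers, the instrument can make vorticity streaks, possibly from dust. They come and go with rotation, so one image could falsely reassure me.

If any show, I'll try cleaning or a clear plate position, then redo the turn and one suspension. I can mask stubborn ones identically throughout and state the angles, though I lose real signal there. I won't load anything until I've seen the whole turn.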